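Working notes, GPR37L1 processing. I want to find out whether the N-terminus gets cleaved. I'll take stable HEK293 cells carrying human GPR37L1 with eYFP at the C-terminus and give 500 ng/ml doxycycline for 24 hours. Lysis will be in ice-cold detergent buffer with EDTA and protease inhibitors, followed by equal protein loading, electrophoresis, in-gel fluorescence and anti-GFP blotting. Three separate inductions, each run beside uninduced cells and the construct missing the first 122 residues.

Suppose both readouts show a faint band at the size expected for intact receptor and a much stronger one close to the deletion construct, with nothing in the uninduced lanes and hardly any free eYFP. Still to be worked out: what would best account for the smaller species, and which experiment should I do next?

Over 24 hours of induction, each receptor enters the endoplasmic reticulum, is glycosylated and travels towards the surface, with its N-terminus exposed to luminal and then extracellular proteases. Its eYFP remains in the cytosol. A tagged species migrating near the deletion construct has therefore kept its C-terminus and probably lost roughly the first 120 residues. The empty uninduced lanes tie it to the transgene, and the scarcity of free eYFP argues against tag clipping or general degradation.

Overexpression or tagging could expose the receptor to processing it would escape in tissue. However, the tag lies across the membrane from the apparent cut, and an overloaded cell would more likely accumulate immature receptor or assorted fragments than one dominant product. This limits extrapolation to tissue without undermining cleavage in these cells.

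At harvest, detergent briefly exposes the receptor to new proteases. To explain the result, these would have to convert most of it at one region despite the cold, EDTA and inhibitors, which is unlikely. A downstream translation start could also give a short product, but would have to outcompete the normal start and reach the membrane without the signal peptide, making it a weaker explanation.

The smaller species is best explained by N-terminal proteolysis in living cells, with cleaved receptor predominating at steady state. A metalloprotease such as an ADAM is a good first candidate. The next experiment is to add a broad metalloprotease inhibitor, such as batimastat or GM6001 at roughly 10 micromolar, together with doxycycline, alongside vehicle and inhibitors of other protease classes. Treatment should span the induction, because receptor already cut will persist. A rise in intact receptor with a fall in the smaller band would implicate a metalloprotease, and adding surface biotinylation would show which forms reach the plasma membrane.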